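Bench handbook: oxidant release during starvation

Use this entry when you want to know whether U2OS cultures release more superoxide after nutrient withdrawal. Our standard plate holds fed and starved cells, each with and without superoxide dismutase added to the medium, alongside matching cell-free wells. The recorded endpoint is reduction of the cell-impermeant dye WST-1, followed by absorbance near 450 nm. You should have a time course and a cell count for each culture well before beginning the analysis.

1. **Identify what produces the signal.** Dismutase activity can mislead when the endpoint depends on H₂O₂, as starvation-induced filopodia appear to. This is probably why propyl gallate increases their number, and why catalase is the proper test there. Here, superoxide reduces the dye directly and H₂O₂ does not. Converting one into the other therefore removes the signal, and the standard subtraction applies.
2. **Subtract the matching cell-free readings.** The two media may give different backgrounds.
3. **Fit the linear part of each trace.** A slope measures the rate without depending on the starting absorbance.
4. **Subtract the slope with dismutase from the slope without it.** This isolates the superoxide-dependent part of dye reduction.
5. **Divide by cell number.** Starved wells may retain fewer cells, which would otherwise lower their apparent output.
6. **Compare fed and starved rates across independent cultures.** Wells on one plate are only technical replicates. Report the dismutase-inhibitable rate as usual, since interpreting it requires no peroxide add-back experiment.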